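Whatever falls within a detection window is added to the result, whatever its source. In frozen leaves, light from photosystem II trails into the band used to measure its partner, photosystem I. Unless that overlap is estimated, it is mistaken for energy transferred between them, even at the best wavelength.

In NMR of fecal extracts, sharp metabolite peaks can stand on a broad swell, probably from residual macromolecules. Integration includes the swell, which differs between samples and particularly exaggerates weak peaks. Neither window is as exclusive as it looks.

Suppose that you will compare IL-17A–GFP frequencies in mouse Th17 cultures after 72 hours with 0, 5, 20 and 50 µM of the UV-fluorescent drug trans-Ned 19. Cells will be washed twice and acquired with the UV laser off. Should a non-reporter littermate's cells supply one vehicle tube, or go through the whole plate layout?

Here too, a second source accompanies the target. Like the leaf's trailing emission, it survives a sensible choice of wavelength: trans-Ned 19 can enter the GFP channel without UV. Like the NMR swell, it varies between samples, so gating on one vehicle tube can manufacture a reproducible dose response. Fortunately, this background can be measured directly, without fitting. Use the whole layout.

1. Give the non-reporter cells all four treatments, matching activation, timing, washes and settings.
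2. Set a cutoff at each treatment's 99.5th percentile.
3. Score reporter cells only against the cutoff for their own dose.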